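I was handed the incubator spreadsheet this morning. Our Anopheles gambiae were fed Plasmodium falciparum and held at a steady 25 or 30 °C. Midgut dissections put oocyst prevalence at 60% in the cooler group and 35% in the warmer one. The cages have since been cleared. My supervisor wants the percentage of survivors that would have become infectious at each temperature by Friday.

Those midguts miss the heat damage that follows establishment. I need to multiply each prevalence by conversion, the chance that an oocyst carrier ever gets gland sporozoites. That is nearly one at 25 °C, but it plunges above 28 °C to roughly one in seven at 30 °C. My estimates are therefore about 60% and 5%. Faster development cannot raise that ceiling. I'll propagate uncertainty from both factors and flag the hot value as thinly supported. Next time, I'll check it by dissecting glands until prevalence stops rising.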